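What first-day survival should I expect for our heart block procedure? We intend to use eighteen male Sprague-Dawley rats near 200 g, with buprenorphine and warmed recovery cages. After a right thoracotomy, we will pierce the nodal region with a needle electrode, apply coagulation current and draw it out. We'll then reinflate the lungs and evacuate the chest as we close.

Pneumothorax would be most people's first thought, and your closure deals with that. My concern is the sequence of piercing, heating and pulling. A burn can fuse tissue to the instrument inside it, so that removal leaves a ragged hole.

When the hole is in myocardium, the rat can bleed to death within an hour. Your survival could be below half, and you might wrongly put the deaths down to bradycardia. Needle outcomes vary widely between groups, so treat that as a possibility to check.

You can get enduring block without piercing anything. Use a straight 0.8 mm wire with a polished, rounded end, and let it sit on the muscle between the fat pad and aorta. Don't reach for a 2 mm tip, which usually kills through aortic contact. Give 25 W for 3 seconds. Most rats should then survive, but establish your own figure with a few, observing them for two hours and following their ECGs for four weeks. If any bleed, inspect tip width, smoothness and aortic clearance first.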